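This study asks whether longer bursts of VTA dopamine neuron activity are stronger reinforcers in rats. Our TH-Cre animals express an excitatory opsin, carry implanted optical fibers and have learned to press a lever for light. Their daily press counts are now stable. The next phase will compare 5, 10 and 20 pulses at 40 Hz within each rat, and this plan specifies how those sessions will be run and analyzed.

Most investigators would begin by rewarding every press and comparing rates. However, all three bursts might drive rats to their top speed, concealing real differences. We will therefore impose a wait after each burst ends, starting at 1 s.

That value comes from limited mouse work, and laboratories disagree. Mice can falter at 3 s, whereas gradually trained rats can persist through 20 s intervals. Our pilot will test one uncued burst per session across 10-minute blocks with waits of 0, 1, 3, 10 and 0 s, the last checking fatigue. We will extend the wait if every burst sustains baseline pressing and reduce it if none sustains responding.

We will test the within-rat interaction of burst length and wait on square-root press counts from each block's final five minutes. Unrewarded presses during light and waits will be tallied separately, to confirm that differences extend beyond stimulation.

A second pilot will use random ratios of 5–10. These can distinguish 50 from 20 Hz in rats, although their usefulness for duration is unestablished.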